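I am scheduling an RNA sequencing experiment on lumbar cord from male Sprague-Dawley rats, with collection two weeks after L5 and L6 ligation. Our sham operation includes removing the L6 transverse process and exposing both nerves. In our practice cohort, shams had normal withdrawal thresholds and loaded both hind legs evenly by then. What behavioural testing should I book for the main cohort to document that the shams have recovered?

Book testing that extends well above threshold. Two weeks after this operation, shams can withdraw at normal forces and bear weight evenly while still overreacting to painful forces on the operated side. Recording only whether the paw withdraws misses that hyperalgesia.

1. Add age-matched naive rats. Test both hind paws in all groups before surgery and on day 14.
2. Apply ascending plantar filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Continue beyond withdrawal, noting forces that passively lift the paw.
3. Score 0 for nothing, 1 for slight contraction without movement, 2 for withdrawal, 3 for moving the body away, and 4 for licking or biting. Average the scores for each filament.
4. Interpolate linearly to find the force giving a mean of 1.2. This is the threshold, and a fall indicates allodynia.
5. Calculate the area under max(mean score − 1.2, 0) against force, from that paw's preoperative threshold to the strongest filament. Keep the limits and force scale identical across sessions.
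6. Subtract the preoperative area from the endpoint area and set negative values to zero. Inspect signed differences too, because flooring inflates even naive means.
7. Compare operated-side scores across the three groups using Kruskal-Wallis and Dunn's tests. Report thresholds and dynamic weight bearing separately.

Ligated rats should score high, and opposite paws should show no excess. Declare recovery only if the sham-naive confidence interval excludes a meaningful excess, judged from naive test-retest variability. Otherwise, treat shams as surgical controls or consider a four-week endpoint. Collect naive cord regardless.

The evidence is limited and laboratories disagree, so verify this with your strain and surgery. Small groups may miss the effect, scars compromise blinding, and the test does not capture spontaneous or wound-site pain.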